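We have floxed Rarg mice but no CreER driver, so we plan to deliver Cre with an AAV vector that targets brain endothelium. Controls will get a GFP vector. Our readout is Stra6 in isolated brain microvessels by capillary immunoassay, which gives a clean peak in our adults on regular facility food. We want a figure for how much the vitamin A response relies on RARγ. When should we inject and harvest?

Most people would inject adults and allow a month for deletion. But facility food has already induced Stra6, and expression can outlast the receptor by weeks, making dependence look too small. Extending the wait may not solve that.

Instead, keep Stra6 low until Cre has acted. Start dams on vitamin A-free food at embryonic day 14 and keep their offspring on it, checking growth and health. Liver stores could frustrate depletion in your current adults. Inject the vectors around weaning, and confirm endothelial deletion in spare animals before any refeeding. Then give half of each vector group matched food containing 14,000 IU/kg vitamin A for one week, and harvest everyone.

Normalize Stra6 to an endothelial marker, and exclude meninges and choroid plexus, which express it regardless of diet. Dependence is 1 − [(Cre refed − Cre depleted) / (GFP refed − GFP depleted)].

Timing with a vector needs piloting, so check that depleted peaks are low and refed controls reach continuously supplemented levels. Untransduced cells will still respond. Your figure will describe induction, and maintenance may differ.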